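Enamel regrowth assays are meant to reveal whether a peptide coating guides new crystals into alignment. A strongly supersaturated bath promises quicker answers, yet it can cover coated and bare enamel alike with disordered mineral, probably by spontaneous precipitation. A capable coating then appears worthless.

Sonication is meant to break open bacteria, giving an extract that makes protein. At about twice the best energy, the extract becomes less active, possibly because interfering debris is released. In each case, useful output peaks before the treatment reaches full force.

Exercise.

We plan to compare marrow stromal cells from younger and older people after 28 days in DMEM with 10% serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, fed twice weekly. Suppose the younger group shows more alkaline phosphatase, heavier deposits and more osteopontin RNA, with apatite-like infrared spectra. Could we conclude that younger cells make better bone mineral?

Solution. The design supplies a precursor in bulk and treats quantity as quality, although heavy driving can favour a disordered product. Free phosphate matches the enamel bath or the sonication energy, and bone-like mineral matches aligned crystals or active extract.

Unlike a sonicator setting, however, this dose is partly set by the sample. Alkaline phosphatase liberates the phosphate, so exposure changes with donor, culture age and each feed. The younger cells may simply have received more, raising osteopontin and adding precipitate. We could wrongly credit them with better mineral.

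Not every lab sees this, so check by repeating with 3 mM sodium phosphate, pH 7.4, in place of β-glycerophosphate. Confirm steady phosphate in spent medium, and include induced RNA controls with none added. Extract Tris-washed layers in 1 M hydrochloric acid, then assay calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both amounts and their molar ratio. Values well under 1.63 suggest precipitation that the spectra could have missed.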